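Routine temperature treatments can strip a sample of its least robust components while leaving it outwardly normal. Heating a digest of raw plant material to stop the reaction removes much of the antibody signal for certain soluble sugars, probably because attached proteins precipitate. If every control is heated too, nothing reveals the loss. Only an untreated portion can expose a step applied to everything.

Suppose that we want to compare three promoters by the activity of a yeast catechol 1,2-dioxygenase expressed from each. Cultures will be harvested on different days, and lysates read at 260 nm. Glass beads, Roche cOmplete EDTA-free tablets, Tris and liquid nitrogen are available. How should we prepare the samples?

Staggered harvests tempt us to preserve every sample alike.

| Plant digest | Promoter comparison |
|---|---|
| Heating | Freezing |
| Sugar signal falls | Activity can disappear |
| Sugars seem scarce | Promoters seem silent |

The match is imperfect, because avoiding the temperature step isn't enough. The protease inhibitor tablets also remove over nine-tenths of one yeast version's activity, for unknown reasons, and ours may share that sensitivity.

Lyse each fresh harvest cold, without tablets or EDTA. Assay it promptly, unfrozen, with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. Retest any construct giving soluble but inactive enzyme under these conditions before blaming missing iron.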